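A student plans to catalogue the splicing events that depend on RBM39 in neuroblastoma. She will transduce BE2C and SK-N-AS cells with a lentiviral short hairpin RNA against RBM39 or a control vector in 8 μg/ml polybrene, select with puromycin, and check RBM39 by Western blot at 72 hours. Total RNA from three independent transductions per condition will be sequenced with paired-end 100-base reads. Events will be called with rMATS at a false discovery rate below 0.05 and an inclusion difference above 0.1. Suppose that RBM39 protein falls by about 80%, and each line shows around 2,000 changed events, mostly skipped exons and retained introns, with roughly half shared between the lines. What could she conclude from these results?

I'm asking what separates the knockdown from its control besides RBM39. Polybrene, transduction and puromycin are shared, so their effects should largely cancel. The hairpin's sequence is not shared, and its seed could repress other transcripts. Those effects would recur in all three transductions and could appear in both lines, so the overlap doesn't exclude them.

How much could they explain, though? Seed-mediated repression usually lowers transcript abundance modestly, whereas rMATS measures inclusion within a transcript. To generate most of 2,000 changes exceeding ten percentage points, the hairpin would have to substantially disable another important splicing regulator by accident. Meanwhile, it has demonstrably removed 80% of a splicing factor that works with U2AF at 3′ splice sites, and exon skipping and intron retention are the expected consequences of losing it. Off-target effects may contribute some entries, but are unlikely to produce the overall pattern.

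I also wonder about secondary effects, because RBM39 loss can slow growth and alter other RNA-processing factors by 72 hours. Some events will probably arise that way. They still depend on RBM39, so this limits claims of direct regulation without undermining the catalogue. Widespread cell death at harvest would be more troubling, but nothing here indicates it.

I think she can conclude that RBM39 depletion broadly disrupts splicing in both neuroblastoma lines, mainly through exon skipping and intron retention, with roughly 1,000 shared events forming the strongest catalogue, provided they change in the same direction. The remainder aren't necessarily line-specific, since expression, coverage and threshold effects all reduce overlap. She hasn't shown direct binding or specificity to neuroblastoma. Before building on any particular event, she should confirm it by RT-PCR with a second hairpin, a hairpin-resistant rescue or indisulam-induced RBM39 degradation.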